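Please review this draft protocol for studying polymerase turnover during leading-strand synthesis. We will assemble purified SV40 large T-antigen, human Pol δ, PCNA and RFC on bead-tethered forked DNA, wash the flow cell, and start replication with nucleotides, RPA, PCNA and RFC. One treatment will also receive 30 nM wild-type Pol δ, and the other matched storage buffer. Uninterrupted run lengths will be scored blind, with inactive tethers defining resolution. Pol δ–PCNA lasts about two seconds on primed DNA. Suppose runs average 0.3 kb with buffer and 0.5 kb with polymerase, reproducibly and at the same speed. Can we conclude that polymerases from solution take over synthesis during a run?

Your bead reports a change in tether length as the fork advances, so an uninterrupted run is a stretch of movement with no resolvable pause. It does not tell you which polymerase is at the primer. Blind scoring and inactive tethers deal with scoring bias and drift, and matched buffer excludes an effect of glycerol or salt. Unwinding by T-antigen alone can also move the bead, but it is generally slower than coupled synthesis, so the unchanged speed argues against a large shift between those modes.

The two-second lifetime seems to demand replacement. At the few to tens of nucleotides per second expected of T-antigen, 0.3 kb takes much longer than that. Yet your buffer treatment covers this distance after free polymerase has been washed away. If those runs are synthesis, Pol δ must be stabilized at the fork or retained nearby and repeatedly rebound. Its lifetime on simple primed DNA therefore cannot tell you when it leaves a replisome.

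Added Pol δ could extend runs by replacing a departed enzyme before you can detect a pause. But it could also bind elsewhere in the complex and stabilize the resident enzyme, or replenish a lost accessory subunit, without its own catalytic subunit adding a nucleotide. Either would give longer runs at the same speed, particularly if the helicase sets the pace, and further replicates would not separate them.

These explanations differ in whether the added enzyme needs a working active site. A catalytically dead Pol δ that takes over the primer should interrupt synthesis and lose the benefit, probably shortening runs below the buffer value. One that merely stabilizes the resident enzyme should still lengthen them.

As drafted, you could conclude that free Pol δ lengthens runs, but claiming takeover risks mistaking stabilization for exchange. Add a treatment with 30 nM catalytically dead Pol δ, confirmed to bind PCNA-loaded primers normally, and let the turnover claim depend on that comparison.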